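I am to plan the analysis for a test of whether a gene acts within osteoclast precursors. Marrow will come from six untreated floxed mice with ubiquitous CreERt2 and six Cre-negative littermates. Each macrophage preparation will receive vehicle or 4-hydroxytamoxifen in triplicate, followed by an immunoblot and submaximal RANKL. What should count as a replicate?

These cells arrive with a past, and its effects can outlast replating. Unpurified stem-cell-derived heart cells replated late tend to conduct unevenly even after recovery, for unknown reasons. Likewise, marrow from an already deleted animal can make extra osteoclasts when deletion in culture does nothing detectable, so it cannot establish an intrinsic role.

That requires the compared cells to have lived differently. Mine will come from one untreated mouse and part company only in the dish.

The ordinary paired analysis stands. I'll average the triplicates, calculate treated minus vehicle for each mouse, and compare those differences between genotypes, with six replicates per group and a confidence interval.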